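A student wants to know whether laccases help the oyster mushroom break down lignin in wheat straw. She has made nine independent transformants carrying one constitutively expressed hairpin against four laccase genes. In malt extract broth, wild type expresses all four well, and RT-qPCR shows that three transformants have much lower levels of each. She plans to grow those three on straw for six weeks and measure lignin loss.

**Question 1. Do her data identify the right lines for the straw experiment?**

They do not yet, because knockdown depends on growth conditions. A gene silenced in broth can escape on another substrate, or even exceed its wild-type level. A constitutive promoter drives the hairpin, but the targets still respond to their surroundings and possibly to the loss of their relatives. She must choose lines by measuring every target on straw. The evidence for this problem comes from a few plant-infecting fungi, so only her own measurements can show whether it affects this mushroom.

**Question 2. How should she make the choice?**

First, she should follow wild type on straw and pick early and established stages that cover the induction of each laccase. She should then grow all nine candidates, wild type and an empty-vector control on straw, with at least three biological replicates per harvest. Broth cultures serve only for comparison and for spotting growth defects.

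She should assay each target and the untargeted laccases separately, using primers outside the hairpin fragments and stable, fungus-specific reference genes.

- ΔCq = target Cq − mean reference Cq.
- ΔΔCq = line ΔCq − wild-type ΔCq on straw at the same time.
- Relative expression = 2^(−ΔΔCq), provided efficiencies are near 100%.

Lines are ranked gene by gene, because an average can conceal an overexpressed member. Abundance also counts, since a sharply induced transcript may remain minor.

**Question 3. What must she check before interpreting lignin loss?**

She should repeat the expression measurements during the six-week experiment, assay total laccase activity and require independent lines to agree. If the same gene escapes in every line, she must redesign the hairpin or limit her claim to the silenced genes. Normal lignin loss cannot show that laccases are dispensable while one of them is still fully expressed.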